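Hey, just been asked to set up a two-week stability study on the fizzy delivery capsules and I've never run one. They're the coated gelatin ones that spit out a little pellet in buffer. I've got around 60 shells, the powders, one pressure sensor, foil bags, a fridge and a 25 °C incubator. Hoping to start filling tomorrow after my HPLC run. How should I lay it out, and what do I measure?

Compare fridge and 25 °C storage at days 7 and 14 against a fresh baseline. Prioritise 25 °C, since cold can embrittle shells.

1. Practise on six shells, timing the runs, since one sensor limits your daily throughput.
2. Fill 40 from one blend, ideally filling and bagging at 15 to 19% relative humidity to limit premature reaction. Don't pre-dry the acid: slower fizzing can lower opening pressure, probably because wet gelatin has longer to soften. Test eight immediately, then eight per temperature per time point. Keep the rest spare.
3. Weigh each capsule and heat-seal one foil bag per group. Skip desiccant unless the final pack includes it, as it can embrittle gelatin.
4. At each pull, record bag puffing, appearance and weight, then opening time and site, peak pressure and pellet ejection in the same buffer at 37 °C.

Agree pass limits beforehand, such as all pellets ejecting and mean pressure within 15% of baseline. Let cold bags reach room temperature before opening, because condensation starts the fizz.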